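How much can a nervous system lose before a test notices? After a conditional receptor deletion, a mouse brain region can show almost normal RNA staining although many neurons have no receptor currents. Stained cells probably hide unstained ones, and the remaining neurons may be enough to keep behaviour normal.

Now take a worm whose motor neurons release very little transmitter. Stimulate them with light, and muscle calcium can still reach its usual peak, probably because the muscle has become more excitable. The mechanisms differ, but in both animals the reading falls much less than the thing we care about.

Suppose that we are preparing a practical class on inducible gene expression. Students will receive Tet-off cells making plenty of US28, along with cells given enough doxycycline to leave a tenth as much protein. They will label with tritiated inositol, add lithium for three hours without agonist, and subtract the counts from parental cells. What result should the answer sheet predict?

Notice that we are changing a quantity at the top of a pathway and reading one at the bottom. If any step between is near capacity, much of the input can vanish with little effect. Receptor protein is our equivalent of functioning neurons or released transmitter, and inositol phosphate is our stain or calcium peak. Predict ten per cent, and students with good data will think that they have failed.

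Write "about half". That figure is a fact about US28 which no analogy could supply. Even without ligand it behaves as if it had a large receptor reserve, probably by nearly saturating G protein, phospholipase C or labelled substrate. Warn the class that a lane with no visible band may still accompany a strong signal. Before printing the sheet, measure protein and signal across zero and 1–1000 pg/ml doxycycline, and read your clone's expected value from that curve.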